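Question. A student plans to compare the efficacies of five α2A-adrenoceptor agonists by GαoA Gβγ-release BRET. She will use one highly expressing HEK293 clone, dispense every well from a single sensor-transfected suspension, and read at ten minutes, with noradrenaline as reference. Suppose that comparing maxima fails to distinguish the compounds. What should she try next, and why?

Model answer. Uneven transfection is an unlikely culprit, because all wells share one suspension.

What matters is that her test may be very easy to pass. If a little activity earns the top score, poor performers tie with good ones. Bacterial transporter variants can likewise pass a growth selection while supporting little polysaccharide production, possibly because survival demands so little.

Here, plentiful receptors could let weak activation exhaust the sensor, exaggerating efficacy. At the related D2 receptor, GαoA BRET can give essentially dopamine's maximum even for an agonist reported inactive in cAMP assays. Findings are mixed across laboratories and her receptor is different, so she must test the idea.

She should add a known weak partial agonist. If it matches noradrenaline, she should expect full-height curves generally, and rank by a less amplified readout, such as arrestin recruitment, after confirming that the control is partial there. Read times should match. Any claim of bias requires operational-model fits, with log(τ/KA) normalised to noradrenaline and significantly different between pathways.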